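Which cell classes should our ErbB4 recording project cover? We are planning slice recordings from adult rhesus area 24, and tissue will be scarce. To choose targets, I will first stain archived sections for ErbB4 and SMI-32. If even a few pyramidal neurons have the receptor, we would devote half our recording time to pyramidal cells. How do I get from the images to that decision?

A quick overlap count could commit half your recordings to pyramidal neurons on the evidence of cells that do not look pyramidal. In rhesus area 24, SMI-32 stains the dendrites of certain large multipolar ErbB4-positive cells. The best guess is that they are interneurons, with atypical or obliquely sliced excitatory neurons still possible. Your decision should rest mainly on cell shape and a second marker.

Start with mouse SMI-32 (1:2000) and rabbit anti-ErbB4 mAb-10 (3 µg/ml). Take the overlaps to a confocal and follow the dendrites home, looking for a pyramidal soma with a dominant apical dendrite. This is a practical test, though not demonstrably the best one. Do not classify processes that you cannot connect to a cell.

On other area 24 sections, use rabbit anti-neurogranin (1:2000) and mouse anti-ErbB4 mAb-77 (3 µg/ml). In this area, ErbB4 does not detectably overlap with that principal-cell marker. This falls short of proving absence, since you are viewing different cells, the ErbB4 stain is weaker, and neurogranin misses some principal neurons. Make sure you can still see the large cells, or try a fixed ErbB4 antibody and protocol with markers raised in another host.

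For a direct identity test, rerun the first pair with anti-GAD67 from a third species. Nearby pyramidal cells and interneurons serve as controls, and single stains check bleed-through. Examine individual planes so that terminals around a soma are not mistaken for internal signal. Drop cells with somatic GAD67 from the pyramidal count, and call only those interneurons. A negative stain, or failure to find double-labeled cells again, leaves identity unconfirmed.

If neither shape nor neurogranin supports pyramidal identity, write "multipolar neurons," and if they conflict, write "unresolved." Let this staining justify the pyramidal recordings only when both support it.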